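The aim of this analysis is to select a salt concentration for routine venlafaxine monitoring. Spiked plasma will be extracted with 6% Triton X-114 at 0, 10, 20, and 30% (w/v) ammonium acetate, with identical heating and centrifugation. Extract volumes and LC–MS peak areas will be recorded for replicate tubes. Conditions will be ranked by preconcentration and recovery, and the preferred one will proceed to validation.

Rankings will use isolated surfactant volumes. At 20–30% salt, aqueous layers can lie both above and below the surfactant, so decanting alone would unfairly penalize those conditions. Because the threshold is uncertain, we will count layers at every concentration.

After decanting, we will slowly remove any lower aqueous layer with a microsyringe placed at the tube bottom. We will then measure the surfactant volume, Vs, before dilution and calculate theoretical preconcentration as Vplasma/Vs. Tubes diluted with that layer still present will be prepared again.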